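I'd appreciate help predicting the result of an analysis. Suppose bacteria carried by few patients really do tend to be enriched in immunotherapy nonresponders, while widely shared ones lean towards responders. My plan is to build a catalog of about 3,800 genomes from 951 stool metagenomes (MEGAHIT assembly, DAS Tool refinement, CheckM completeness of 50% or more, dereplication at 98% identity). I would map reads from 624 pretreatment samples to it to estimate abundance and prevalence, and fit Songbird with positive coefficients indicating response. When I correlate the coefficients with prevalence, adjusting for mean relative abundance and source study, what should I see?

Songbird estimates each genome's log fold change between responders and nonresponders, relative to the other genomes. Under your premise, rarely carried bacteria will tend to rank lower and widely shared ones higher. The zero point is arbitrary, but shifting all coefficients by a constant does not affect their correlation with prevalence.

With a 50% completeness cutoff, it is natural to wonder whether assembly quality could produce that relationship. A half-complete genome recruits roughly half as many reads as a complete one, so it may be missed in samples near the detection limit and appear somewhat less prevalent. However, you map both patient groups to the same reference. The loss of reads applies to responders and nonresponders alike and largely cancels in their ratio. To create or reverse a trend, the missing sequence would have to differ systematically in its representation between the two groups, in a consistent direction across many genomes, and nothing in your design suggests that. A roughly twofold difference in read recruitment is also modest beside abundances spanning orders of magnitude. Incompleteness should mostly add noise and leave the direction unchanged.

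Adjusting for mean relative abundance asks whether, among similarly abundant bacteria, those carried by more patients lean further towards response. Since abundance and prevalence are related, this may reduce the correlation, but they are distinct enough that a real prevalence effect should survive. Adjusting for study accounts for cohort-level offsets. Individual coefficients will still be noisy, especially for genomes with few carriers, and your premise does not fix the strength of the trend.

You should see a positive adjusted correlation, probably modest and with considerable scatter, with low-prevalence genomes shifted towards the nonresponder end of the ranking and widely shared genomes towards the responder end.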